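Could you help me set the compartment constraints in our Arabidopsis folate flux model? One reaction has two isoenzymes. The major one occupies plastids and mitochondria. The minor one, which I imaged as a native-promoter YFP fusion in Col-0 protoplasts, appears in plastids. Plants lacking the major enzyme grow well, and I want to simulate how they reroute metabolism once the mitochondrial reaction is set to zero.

Images like yours arise when enough fusion accumulates to exceed background in a particular genotype. With an abundant paralog present, a minor enzyme's second location can escape even sensitive imaging, so your mutant may need no rerouting. First transfect your fusion into the major enzyme's knockout beside Col-0, matching settings and staining mitochondria. Also test a UBIQUITIN10-driven version in Col-0. If both reveal mitochondrial signal, leave that reaction open in the mutant model. This qualitative approach rests on one gene pair, so assay purified mitochondria before assigning a capacity.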